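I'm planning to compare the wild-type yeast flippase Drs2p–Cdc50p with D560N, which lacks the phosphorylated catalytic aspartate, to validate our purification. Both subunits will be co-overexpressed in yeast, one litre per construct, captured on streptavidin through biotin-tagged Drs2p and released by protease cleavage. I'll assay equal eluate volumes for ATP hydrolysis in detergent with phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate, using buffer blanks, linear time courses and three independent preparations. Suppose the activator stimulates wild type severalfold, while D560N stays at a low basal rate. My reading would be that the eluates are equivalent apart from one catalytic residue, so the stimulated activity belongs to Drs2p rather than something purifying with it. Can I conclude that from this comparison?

Let's see what else could give that pattern. Phosphate in the reagents would produce an offset, which your blanks and time courses handle, and three preparations make a one-off accident unlikely. An ATPase that sticks to the resin regardless of Drs2p should turn up in both eluates, so if it responded to the activator, the mutant sample would respond too.

But what about something that comes along bound to Drs2p or Cdc50p? Its amount would follow the amount of complex recovered, and you're matching litres of culture and volumes of eluate, neither of which tells us that. D560N is a small change, yet a pump that can't cycle could differ in expression, stability or association with Cdc50p, and overexpressing it could affect how the yeast grow. If the mutant eluate contains much less complex, it also contains less of any passenger, and you could lose the stimulated activity whichever protein was responsible. Repeating the preparation would just repeat that difference.

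Does the mutant's basal rate show that the complex is there? No, because D560N shouldn't turn over, so that rate is presumably background. Stimulation by phosphatidylinositol-4-phosphate does fit Drs2p, and I'd expect your attribution to prove right. Still, a nearly empty eluate would look just like your inactive mutant, and this comparison is meant to validate the purification.

So I wouldn't conclude it from equal volumes alone. Run the eluates you're already making on a quantitative gel or blot for both Drs2p and Cdc50p, then assay matched amounts of Drs2p. If the mutant carries comparable Cdc50p and still shows no stimulation, you can reasonably assign the stimulated activity to Drs2p.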